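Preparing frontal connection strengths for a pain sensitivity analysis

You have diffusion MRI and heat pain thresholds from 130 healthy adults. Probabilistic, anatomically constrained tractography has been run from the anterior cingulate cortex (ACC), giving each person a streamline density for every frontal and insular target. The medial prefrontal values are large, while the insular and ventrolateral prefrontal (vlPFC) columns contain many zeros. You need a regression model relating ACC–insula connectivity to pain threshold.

Likely cause: The zeros may be tracking failures. These lateral fibers cross the cingulum, forceps minor and anterior thalamic radiation, whose anterior–posterior signal diverts streamlines. A zero-inflated regression would simply model that failure.

Check: Inspect the fiber orientation distributions (FODs) lateral to the ACC. If they point mainly anterior–posteriorly, correct them before modeling.

Remedy: Mask this deep frontal white matter, avoiding the poorly aligned gray–white boundary. Align participants' voxels and orientations, and sample a few hundred shared directions. For each voxel v and direction d, calculate the across-participant standard deviation of amplitude. Within the mask in native space, apply F′(v,d) = F(v,d) / SD(v,d), which favors weak but consistent orientations. Flooring tiny deviations and restoring each voxel's total amplitude are sensible, untested safeguards. Track again with unchanged settings.

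Verification: Routes should match macaque tracer anatomy, and gains should concentrate in the insula and vlPFC. Uniform gains suggest mere flattening. The correction lacks human ground truth and is untested with multi-tissue deconvolution, so report the regression with both sets of densities.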